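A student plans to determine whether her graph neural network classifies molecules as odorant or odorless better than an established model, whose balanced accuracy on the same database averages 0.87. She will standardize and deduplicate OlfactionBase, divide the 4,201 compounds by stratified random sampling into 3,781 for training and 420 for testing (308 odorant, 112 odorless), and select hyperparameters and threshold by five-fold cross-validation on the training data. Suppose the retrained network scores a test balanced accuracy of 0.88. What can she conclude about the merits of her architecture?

I want to know how a gain of 0.01 compares with what this test set can resolve. Balanced accuracy averages the success rates for the two classes, so each of the 112 odorless compounds contributes about 0.0045. Her whole advantage amounts to two or three of those molecules. If sensitivity and specificity are both near 0.88, I get a rough standard error of 0.018 and a 95% interval of about 0.84 to 0.92. The established model's 0.87 sits comfortably inside it.

Next I wonder whether the numbers measure the same thing. Hers comes from one split of a newly cleaned dataset, while the other is an average, presumably over different splits and perhaps different preprocessing. The established model could easily score 0.85 or 0.89 on her particular test compounds. Even a real gain of this size could come from data cleaning or threshold tuning, so I couldn't credit it to the architecture.

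I also consider that random splitting puts close chemical relatives in both training and testing. That may flatter performance on unfamiliar chemistry, but it doesn't invalidate a comparison within this database if both models face the same splits. Her deduplication and tuning on training data alone are sound.

She can conclude that her network performs well on held-out OlfactionBase compounds, at a level broadly comparable to the established model. She has not shown that it is better, that it is strictly equivalent, or that its architecture contributes an advantage. To find out, she should run both models on identical cleaned data and repeated shared splits with equal tuning effort, estimate the paired difference while allowing for overlap between splits, and remove her distinctive architectural components to see whether any gain disappears.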